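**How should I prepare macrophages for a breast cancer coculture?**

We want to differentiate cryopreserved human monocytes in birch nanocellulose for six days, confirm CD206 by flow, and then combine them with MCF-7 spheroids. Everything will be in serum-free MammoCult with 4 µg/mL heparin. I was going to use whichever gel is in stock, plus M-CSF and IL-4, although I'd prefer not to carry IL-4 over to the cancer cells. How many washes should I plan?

**Best answer**

"Whichever gel is in stock" is the detail to fix. In your medium, phosphorylated nanocellulose makes most human monocytes CD206-positive by itself, at a level comparable to cytokine treatment on plastic. You may have no IL-4 to wash out. Similar stiffness doesn't make other grades substitutes. Expect roughly 80% positive with phosphate, 40% with carboxylate and 25% with sulfate, though those gaps are loose estimates. Unmodified gel and untreated plastic both give around 20%.

Here is a workable starting recipe.

1. Get autoclaved 0.5% (w/v) phosphorylated gel, with about 0.84 mmol/g phosphate and a storage modulus of 0.1–0.2 kPa.
2. Combine 19 volumes with one volume of 10× PBS. Blend 20 volumes of this with one volume of concentrated CD14-selected cells, for a final 2 million cells per mL.
3. Put 40–50 µL into each well of a 96-well plate and top up to 200 µL with your medium. Give another 100 µL on day three.
4. Alongside, plate 100,000 cells per well on plastic, using about three donors throughout. Leave one set alone. Give the other 50 ng/mL M-CSF at seeding and 20 ng/mL IL-4 on day three. Repeat this for every new gel preparation, since one lot cannot vouch for another.
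5. On day six, replace the medium over each gel with 100 µL of 5 mg/mL cellulase for an hour at 37 °C. Count live cells and stain for CD206. Judge each donor against their own controls, as brightness differs considerably.

Describe the product as M2-like, because its ability to suppress immune responses hasn't been shown. Your coculture also extends past the six days for which the effect is known, so restain at the end and include macrophage-only wells.

If you need standard M2a cells, keep the cytokines. Otherwise, go cytokine-free once your gel gives enough live cells, clearly outperforms untreated plastic and comes close to the treated wells.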